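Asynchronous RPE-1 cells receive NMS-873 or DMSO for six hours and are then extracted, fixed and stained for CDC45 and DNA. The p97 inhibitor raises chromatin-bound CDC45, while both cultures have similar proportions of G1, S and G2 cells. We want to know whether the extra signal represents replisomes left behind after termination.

A phase's share of cells depends on its duration relative to the whole cycle. Multiply every duration by ten and the factor cancels. Since p97 inhibition appears to slow all phases, matching proportions can conceal stalled forks, which also hold CDC45.

We therefore need to measure movement. Mark replicating cells with 10 µM EdU for 30 minutes, wash, and then treat. At zero, three and six hours, calculate (mean DNA − G1 peak)/(G2 peak − G1 peak) for undivided labelled cells. This normally climbs from about 0.5 towards 1. If treated cells lag, their CDC45 cannot be assigned to terminated replisomes alone.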